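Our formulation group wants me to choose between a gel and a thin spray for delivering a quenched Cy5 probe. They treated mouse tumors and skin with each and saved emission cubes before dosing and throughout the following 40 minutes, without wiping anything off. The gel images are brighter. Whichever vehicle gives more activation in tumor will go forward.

Gel could win merely by retaining more glowing, unreacted probe, and subtracting frame one cannot correct for spray draining away. For each vehicle, I need an intact reference from skin immediately after dosing and an activated reference from maximally activated tumor, each minus its autofluorescence. I will fit both alongside tissue and stage, keeping weights nonnegative, and compare only the activated gain per area and applied volume. Separation is not guaranteed, and solvents also shift spectra, so before choosing I will check that the shapes differ reproducibly and request inhibitor controls.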